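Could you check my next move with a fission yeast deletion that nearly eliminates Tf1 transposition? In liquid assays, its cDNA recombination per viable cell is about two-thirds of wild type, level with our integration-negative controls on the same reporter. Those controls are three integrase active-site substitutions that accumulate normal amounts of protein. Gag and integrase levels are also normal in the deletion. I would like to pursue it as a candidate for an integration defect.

Your controls make normal amounts of inactive integrase, so your comparison is the right one. Trouble arises when the reference is a frameshift that removes integrase, because the protein itself promotes recombination and its loss lowers the baseline. Here both sides have the protein, and no adjustment is needed.

Go ahead as planned. Divide the deletion's recombination frequency by the mean of the three controls, and report the ratio with its variation across independent cultures. A value near one is what a block confined to integration predicts. Your protein measurements also argue against poor expression.

Next, measure mature cDNA on a DNA blot, bearing in mind that a normal amount does not show that it reaches the nucleus. Restore the deleted gene to confirm that transposition returns.

If those checks hold, describe the gene as a candidate for a late step in retrotransposition. Recombination is an indirect measure of available cDNA, so a claim that the gene product acts directly in integration will need further evidence.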